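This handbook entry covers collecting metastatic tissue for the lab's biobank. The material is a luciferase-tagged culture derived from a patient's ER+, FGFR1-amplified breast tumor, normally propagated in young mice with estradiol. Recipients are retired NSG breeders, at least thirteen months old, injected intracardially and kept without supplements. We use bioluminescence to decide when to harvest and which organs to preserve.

1. Prepare to collect organs throughout the body as well as the brain. Old recipients can support widespread ER+ disease without estradiol, so the culture's requirements in young mice may greatly understate its spread.

2. Run a small pilot in retired breeders. Evidence comes from very few lines, and this culture may behave differently.

3. Do not rely on ovariectomy to restrict growth. In aged hosts, brain and body disease can progress similarly with or without ovaries.

4. Record head and body signals separately for several months, looking for a rise above tumor-free background. Head imaging alone would miss both useful tissue and dangerous burden.

5. Harvest as soon as a systemic humane endpoint is reached, even if the head signal is weak. Body disease may become limiting first.

6. Image excised organs and confirm lesions histologically, because total signal cannot identify the affected sites.

7. Allow for losing about a third of recipients to aging, so the bank is not left short.

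8. Label specimens with host age and ovarian status. Avoid the label "estrogen independent," because non-ovarian estrogen remains.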